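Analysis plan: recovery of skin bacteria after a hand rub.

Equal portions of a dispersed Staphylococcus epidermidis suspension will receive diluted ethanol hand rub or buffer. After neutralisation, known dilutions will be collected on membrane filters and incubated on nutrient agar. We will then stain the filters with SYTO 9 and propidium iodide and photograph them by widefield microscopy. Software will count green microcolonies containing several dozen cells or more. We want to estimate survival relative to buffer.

We will use the standard ratio of counts. For each filter, we will scale the microcolony count to the full filtration area and divide by the volume of original suspension it represents. Survival will be the treated concentration divided by the matched buffer concentration. We will summarise log reductions across independent cultures and state the detection limit and incubation time.

We considered whether green staining could exaggerate survival. That concern arises when single cells are called live because of their colour. SYTO 9 can persist around damaged cells that have apparently lost their nucleic acids, leaving rings that lack propidium iodide signal and blur into green dots. Evidence for this differs among laboratories, and anyone scoring single cells should check it with optics that resolve the interior.

Our counted objects are microcolonies grown after treatment from dispersed cells. An empty cell cannot produce one, whatever dye it retains. Growth itself establishes survival, so we will apply no ring correction or additional imaging. Results will be reported as survival under the stated recovery conditions.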